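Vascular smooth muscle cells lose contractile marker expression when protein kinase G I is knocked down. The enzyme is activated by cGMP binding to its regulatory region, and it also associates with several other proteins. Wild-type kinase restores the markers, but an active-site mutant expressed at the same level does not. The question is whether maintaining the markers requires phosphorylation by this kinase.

Let C mean that a variant catalyzes, and B that its conformation and binding are intact. Rescue might require both C and B, or B alone.

Wild type has both, so it rescues under either hypothesis. The mutant lacks C, but its B is unknown because a blot measures only abundance. Its failure therefore fits both hypotheses.

The hypotheses disagree only for a variant that keeps B without C. Since active-site substitutions may share side effects, the best chance of obtaining one comes from changing different domains as little as possible.

The design follows. Add a single substitution at a cGMP-contacting residue to block activation, and a fragment lacking the kinase domain with its interaction region whole. Deplete endogenous kinase through its untranslated region, match expression, and tabulate cGMP-stimulated phosphorylation against marker rescue.

One inactive rescuer argues that B suffices, whatever the others do. That inference assumes C is truly absent, so check residual activity and test the fragment in knockout cells. Universal failure supports a catalytic requirement without proving it, because every variant might have lost B.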